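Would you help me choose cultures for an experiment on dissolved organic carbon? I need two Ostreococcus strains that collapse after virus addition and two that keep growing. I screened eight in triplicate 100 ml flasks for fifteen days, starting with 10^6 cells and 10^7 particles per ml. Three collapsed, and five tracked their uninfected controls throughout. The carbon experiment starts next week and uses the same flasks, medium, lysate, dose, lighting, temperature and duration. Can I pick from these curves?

Yes, you can choose directly from them. A liquid screen can mislead when it is used to state everything a virus can lyse, because some strains that grow on in flasks are cleared in soft agarose. That question calls for both formats. You need to predict behaviour in the very conditions you screened, so no change of format is involved. A plate result would not alter your selection.

1. For each strain, divide infected fluorescence by the matching control reading at every time point. Plot the replicates individually so that an average does not conceal an erratic flask.
2. From the three that collapsed, choose the two with the most consistent timing. Look through to day fifteen for regrowth, which would complicate the interpretation of late carbon samples.
3. From the other five, choose two whose ratios stay closest to one. Where possible, favour strains whose uninfected growth resembles that of your first pair, so that differences in biomass do not dominate the comparison.
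4. Start the experiment from exponentially growing cultures and keep the screening conditions as planned. Give every strain its own uninfected controls. Include cell-free flasks with lysate as well, because the inoculum brings dissolved carbon with it.
5. Use the existing curves to schedule samples before, during and after collapse, and sample the growing strains on those same days. Keep measuring fluorescence to confirm that each flask behaves as expected.
6. Take initial and final virus counts and calculate ln(final/initial concentration). A culture that stays green can still produce virus, which matters when you interpret its carbon release. Confirm any rise by titration on the isolation host against the cell-free control.
7. Describe the groups as "lysed" and "no detected lysis" in liquid culture under your stated conditions.

Your screen supports those descriptions, so you can start next week.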